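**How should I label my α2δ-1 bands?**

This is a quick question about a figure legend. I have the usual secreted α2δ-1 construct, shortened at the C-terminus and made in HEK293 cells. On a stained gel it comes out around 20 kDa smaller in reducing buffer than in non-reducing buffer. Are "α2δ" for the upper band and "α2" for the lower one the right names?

Such band pairs arise when reduction releases a chain or simply alters how an intact chain migrates. Your type of construct can drop that far while mostly uncleaved, so label them "unreduced" and "reduced" for now.

To justify "α2", show that δ has gone. Probe both lanes with a δ-specific antibody, and measure intact mass before and after thorough reduction. Real release removes the main band's δ signal and around 11 kDa plus glycans. If the signal persists and the mass holds steady, your lower band is mainly uncleaved α2δ-1.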